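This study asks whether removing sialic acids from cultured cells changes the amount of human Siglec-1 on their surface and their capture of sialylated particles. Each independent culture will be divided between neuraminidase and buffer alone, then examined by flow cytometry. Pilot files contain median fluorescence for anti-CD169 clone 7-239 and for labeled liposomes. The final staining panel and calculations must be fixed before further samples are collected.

**Measurements.** Clone 7D2 will serve as the approximate measure of abundance, and 7-239 will track accessibility. Although both block ligand binding, the cell's own sialic acids hinder 7-239 much more, despite its nanomolar affinity. Used alone, it could make unmasking look like upregulation. Each antibody will be titrated under both treatments and used in its own tube.

**Calculation.** For each clone and culture, we will compute R = (treated median − background) / (buffer-only median − background). The unmasking index will be R(7-239) / R(7D2).

**Decision rules.** An index reproducibly above one, with 7D2 nearly unchanged, will be reported as greater access to a similar amount of receptor. A substantial rise in both clones will prompt surface biotinylation and immunoblotting. Liposome binding will not be normalized to 7-239, since that would remove part of the effect.

**Controls and limits.** We will verify that MAL-II staining falls and that liposome binding rises and is prevented by Siglec-1 blockade. The index is uncalibrated and rests on limited evidence from one overexpressing line, so we will assume no particular effect size.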